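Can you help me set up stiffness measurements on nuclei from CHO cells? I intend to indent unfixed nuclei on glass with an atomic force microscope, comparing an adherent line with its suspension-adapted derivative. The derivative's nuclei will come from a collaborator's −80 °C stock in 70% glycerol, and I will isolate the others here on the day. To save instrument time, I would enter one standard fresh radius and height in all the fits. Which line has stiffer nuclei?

A quick fit could credit suspension adaptation with a difference that comes from wrong geometry. HeLa nuclei from such stocks are down about a quarter in width and a third in height shortly after dilution. That hasn't been confirmed for CHO, and any effect of storage on absolute stiffness remains unsettled.

Above all, have both lines isolated and stored alike, then measured in the same buffer. Equal treatment need not mean equal shrinkage, so drop the standard dimensions too. Take each nucleus's width from the optical image and its height from the probe, and fit a contact model with adhesion. Look for agreement in size and modulus among independent preparations of each line.

To learn what storage does to your material, split an isolation three ways: fresh, glycerol without freezing, and glycerol with freezing. Collect around 20 widths apiece in the final buffer after five minutes and after an hour or two.

Rank the lines only once you have matched samples fitted with their own dimensions.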